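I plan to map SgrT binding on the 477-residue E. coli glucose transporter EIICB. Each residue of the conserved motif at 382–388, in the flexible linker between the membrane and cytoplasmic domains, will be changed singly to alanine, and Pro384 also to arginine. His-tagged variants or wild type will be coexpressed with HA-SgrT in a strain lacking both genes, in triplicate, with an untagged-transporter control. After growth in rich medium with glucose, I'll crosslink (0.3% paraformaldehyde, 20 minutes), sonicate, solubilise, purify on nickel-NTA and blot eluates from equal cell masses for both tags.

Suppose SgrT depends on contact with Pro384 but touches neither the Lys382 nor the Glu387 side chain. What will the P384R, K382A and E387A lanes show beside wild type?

These residues lie in a flexible linker, outside both folded domains. A misfolded transporter could also lose SgrT, but a single substitution here has no packed core to disrupt, and even arginine should be accommodated in solvent. Any serious degradation or aggregation would also show as a weaker His band in the same eluate, so a broken protein is an unlikely source of confusion.

I expect similar His bands for wild type and all three variants. P384R will bring down little or no HA-SgrT, close to the untagged control, because the required contact is gone. K382A and E387A will give SgrT bands about as strong as wild type.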